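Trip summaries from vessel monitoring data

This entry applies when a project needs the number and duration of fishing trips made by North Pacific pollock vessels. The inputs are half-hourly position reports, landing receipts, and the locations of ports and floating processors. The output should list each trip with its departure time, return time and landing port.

1. Zone each port and processor separately, because approaches differ.
2. Above all, infer unrecorded calls from distance, speed and gap length, tuned by port. About one trip in eight can lack an in-port record at one end, so polygons alone merge some trips.
3. Recover missing end ports from receipts, checking dates and feasible speeds to catch wrong matches.
4. Add travel time to the dock, because zone crossings omit it.

Though never compared with polygons alone, this yields fleet-wide durations generally consistent with observers'. Use it for all trip summaries.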